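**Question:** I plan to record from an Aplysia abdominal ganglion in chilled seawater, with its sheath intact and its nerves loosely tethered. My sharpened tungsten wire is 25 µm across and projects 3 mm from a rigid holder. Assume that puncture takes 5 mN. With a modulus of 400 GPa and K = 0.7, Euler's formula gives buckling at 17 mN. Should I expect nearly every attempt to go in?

**Best answer:** You are pressing a thin strut against something round that is free to shift. Struts are much stronger when their tips stay on the line of thrust, and a surface that slopes or swings away may provide that restraint on one attempt and withhold it on the next.

Here K = 0.7 assumes that the ganglion provides it every time. Without it, your wire carries about 2 mN, well short of puncture. I would suspect a mixture of clean entries and bowed wires, easily blamed on uneven sharpening. Cat ganglia cause such failures despite severalfold margins, probably through skating and rolling, but that gives no failure rate for Aplysia.

Start from K = 2, the value for an unrestrained tip, and add your margin afterwards. At a given length, this demands about eight times the bending stiffness. Alternatively, if your depth permits, expose only 1.3 mm of the same wire, which carries about 11 mN. Then record force and video over repeated insertions into fresh ganglia, tethered as planned. Puncture should show as a sudden force drop, and buckling as bowing without one.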